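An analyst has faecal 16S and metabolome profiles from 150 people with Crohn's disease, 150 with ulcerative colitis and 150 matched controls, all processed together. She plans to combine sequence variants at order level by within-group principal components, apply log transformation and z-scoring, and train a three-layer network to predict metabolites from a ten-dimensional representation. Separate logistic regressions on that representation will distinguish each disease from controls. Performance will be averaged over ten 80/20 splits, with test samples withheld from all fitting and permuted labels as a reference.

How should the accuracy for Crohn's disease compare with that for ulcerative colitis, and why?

The comparison depends mainly on how far each disease moves the faecal community away from that of controls. Crohn's disease, particularly with ileal involvement, typically brings lower diversity, loss of butyrate producers such as Faecalibacterium and Roseburia, expansion of Enterobacteriaceae and altered bile acid metabolism. Ulcerative colitis shows related changes, but they are usually milder, and many patients in remission overlap substantially with healthy people. A representation trained to predict metabolites should retain these shifts because they are closely tied to short-chain fatty acids and bile acids.

Pooling variants into orders could discard useful differences, especially where related species move in opposite directions. To reverse the ranking, however, it would have to erase much of the Crohn's signal while sparing the weaker colitis signal. That is unlikely, since the main Crohn's changes involve broad groups and remain visible at order level. Within-group principal components can also preserve contrasts between variants that simple summation would cancel. The taxonomic level may shift the absolute accuracies somewhat without changing their order.

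Sampling noise is a smaller concern for the direction than for the size of the gap. Each test set holds about 60 people per comparison, giving a rough standard error of five percentage points for one split. Averaging ten overlapping splits reduces this only partly, so a gap of a few points would be inconclusive. Equal group sizes and shared processing give neither disease an artificial advantage.

Crohn's disease should therefore be classified more accurately than ulcerative colitis, because its microbial and associated metabolic disturbance is larger and more consistent. A rough expectation is an advantage of five to ten percentage points, depending on disease activity, location and treatment, with both classifiers exceeding the permuted-label reference of about 50%. The planned analysis is suitable for showing this.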